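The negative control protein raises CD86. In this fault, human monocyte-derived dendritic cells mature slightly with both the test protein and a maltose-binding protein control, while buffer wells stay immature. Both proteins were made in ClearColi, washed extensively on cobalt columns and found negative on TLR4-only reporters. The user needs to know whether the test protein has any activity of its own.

Suspect bacterial carryover, probably lipoproteins. Polymyxin B resin can remove much of this activity despite the negative TLR4 result. Tumble each protein with washed resin, using 200 µl per milligram, for 8 hours at room temperature. These conditions are provisional, so measure recovery. Compare equal protein doses before and after treatment on THP-1 NF-κB reporters engineered with TLR4, MD2 and CD14. Cells low in CD14 can give false reassurance even when their lipopeptide control works. If the working dose still exceeds buffer, use fresh resin or move to mammalian expression.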